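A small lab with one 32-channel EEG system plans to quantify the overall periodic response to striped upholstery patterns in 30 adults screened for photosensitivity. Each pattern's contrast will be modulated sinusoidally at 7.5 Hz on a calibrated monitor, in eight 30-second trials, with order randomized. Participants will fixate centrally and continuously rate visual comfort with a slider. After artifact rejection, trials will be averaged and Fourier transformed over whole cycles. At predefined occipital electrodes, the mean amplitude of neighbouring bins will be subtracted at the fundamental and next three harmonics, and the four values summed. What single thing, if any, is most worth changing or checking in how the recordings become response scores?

Averaging trials before the transform preserves activity that is phase-locked to the stimulus, which is what you want to measure. A 30-second trial holds exactly 225 cycles, and analysing whole cycles puts 7.5, 15, 22.5 and 30 Hz on exact bins, spaced about 0.033 Hz apart. With ordinary stimulus-aligned epochs, neither cancellation nor leakage should matter, and all four frequencies lie well below mains.

The slider could introduce movement, muscle activity and changes in sensorimotor rhythms, perhaps more so for uncomfortable patterns. Those changes are not locked to a 7.5 Hz cycle, however, so averaging reduces them, and the neighbouring bins estimate what remains at the occipital electrodes. The fundamental sits near the alpha band, but at this resolution the neighbours span only a fraction of a hertz, and a sloping background largely cancels between the two sides.

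Artifact rejection might leave some patterns with fewer trials. Because signal and noise amplitudes do not add linearly, subtraction slightly underestimates a real response, by an amount that depends on the noise floor. Yet dropping from eight trials to six raises that floor by only about 15%, and the floor should already be small beside the occipital response to clearly visible stripes.

Finally, patterns may distribute their responses differently across harmonics, so scoring the fundamental alone could misrank them. Your sum addresses this, and correcting each term first avoids accumulating four noise floors. Some response may lie above 30 Hz, but the lower harmonics normally dominate with sinusoidal modulation at this rate. Fixing the electrodes and harmonics beforehand also prevents selection from inflating the scores.

None of these risks looks large enough to distort the comparison of overall periodic responses. I would score the recordings as planned.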